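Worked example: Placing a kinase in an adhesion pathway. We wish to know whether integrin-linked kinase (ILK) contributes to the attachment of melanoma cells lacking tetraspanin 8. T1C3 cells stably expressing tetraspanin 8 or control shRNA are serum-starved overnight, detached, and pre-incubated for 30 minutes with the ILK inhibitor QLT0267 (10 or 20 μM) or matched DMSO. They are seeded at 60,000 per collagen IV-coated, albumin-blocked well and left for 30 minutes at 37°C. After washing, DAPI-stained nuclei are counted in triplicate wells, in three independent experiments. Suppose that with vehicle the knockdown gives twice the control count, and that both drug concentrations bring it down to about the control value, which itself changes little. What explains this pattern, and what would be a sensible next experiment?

Your drug removes the extra attachment caused by knockdown while sparing baseline attachment, which is informative. Toxicity could also lower counts, but it would have to eliminate about half the knockdown cells within roughly an hour, spare the controls, and stop at the same level at both doses. That is unlikely, and a viability stain on the treated suspension would readily check it.

The more substantial limit is attributing the drug's action to ILK. QLT0267 may affect other kinases at these concentrations, and ILK is widely regarded as a pseudokinase that acts largely as a scaffold. This leaves the pattern intact, but means that the drug alone cannot establish a requirement for ILK catalysis.

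The likeliest explanation is that tetraspanin 8 normally restrains an ILK-dependent boost to integrin-mediated attachment on collagen IV. Losing it releases that boost, and the inhibitor removes it, while baseline attachment needs little of this pathway. Next, I would deplete ILK with two independent siRNAs in both lines and repeat the assay, ideally with an siRNA-resistant rescue. You should see the knockdown's twofold advantage collapse and return with rescue. Staining for active versus total β1 integrin would then help connect this to the receptor.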